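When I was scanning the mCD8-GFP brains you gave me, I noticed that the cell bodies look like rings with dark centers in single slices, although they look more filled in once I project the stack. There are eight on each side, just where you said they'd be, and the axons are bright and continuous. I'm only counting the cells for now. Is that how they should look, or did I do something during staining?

That is exactly how they should look, and nothing you describe suggests a staining problem. mCD8-GFP is a membrane protein, so it outlines the cell and stays out of the nucleus. In a fly neuron, the nucleus takes up most of the cell body, so a slice through the middle gives a bright ring with a dark center. Projecting the stack adds the top and bottom of the cell, which fills it in. Eight cells per side in the right place, with bright, continuous axons, is a good preparation.

Do the counting by stepping through the slices, since cells lying above one another can merge in a projection. The rings actually help, because each dark center is one nucleus. Mark each cell once, in the slice where its center is widest, using Fiji's Cell Counter or multipoint tool. Steps of about 1 micron will catch each cell in several slices. If a blob looks unusually large, lower the display brightness and check the orthogonal views for two centers with a membrane between them.

Make sure each stack runs past the top and bottom of the cluster, and record left and right separately. If you occasionally get seven or nine, recheck and write down what you see, noting any damage nearby, since expression can vary a little and surface cell bodies can come off during dissection. Otherwise, carry on as you are.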